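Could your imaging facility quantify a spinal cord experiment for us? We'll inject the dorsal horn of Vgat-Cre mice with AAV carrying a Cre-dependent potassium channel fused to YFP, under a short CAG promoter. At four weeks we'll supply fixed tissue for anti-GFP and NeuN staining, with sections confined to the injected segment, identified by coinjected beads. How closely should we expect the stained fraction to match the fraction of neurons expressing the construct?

People generally worry about sampling away from the injection, but your beads take care of that.

My concern is that the label can accumulate only as far as its fusion partner does. If that leaves little in each cell, the bright and dark populations overlap, and any cutoff strict enough to exclude background also excludes some real positives.

Your YFP is tied to a membrane channel. So is the tag on GluCl, which can defeat antibody scoring in dorsal root ganglia after intrathecal AAV, probably because it accumulates less than soluble GFP. Direct injection of a different channel may yield enough protein, so I can't promise an undercount or give its size. I would suspect one, however, and it would make your coverage seem poorer than it is.

Let's plan to count the tag's mRNA by amplified in situ hybridisation, and test the antibody against it in a pilot. Send RNase-free tissue, including some from Cre-negative mice given the same virus so that we can measure leak. We'll use an eGFP probe and score at least 300 neurons per animal, accepting those above the mean plus two standard deviations of negative-probe sections. We would switch to staining only if it gives clearly separable cells and agrees with hybridisation on neighbouring sections.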